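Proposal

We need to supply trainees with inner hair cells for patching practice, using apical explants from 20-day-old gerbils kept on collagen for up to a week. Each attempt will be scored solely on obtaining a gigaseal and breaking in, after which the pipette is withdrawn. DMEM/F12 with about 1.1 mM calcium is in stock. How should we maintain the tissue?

Review

A week in culture raises the question of whether cells retain properties that depend on continuing input. Millimolar calcium suppresses the resting transducer current, so these cells should lose fast BK by about day 5 and regain an immature inward rectifier, around 100 pA by day 8. Lowering calcium to 40 µM helps preserve BK.

That change misleads only when the result depends on which currents are present. Your trainees stop at break-in, and regressed cells remain patchable for at least eight days. Use the stock medium, 100–150 µl per coverslip at 37 °C, with 10 mM HEPES, 2% serum and ampicillin.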